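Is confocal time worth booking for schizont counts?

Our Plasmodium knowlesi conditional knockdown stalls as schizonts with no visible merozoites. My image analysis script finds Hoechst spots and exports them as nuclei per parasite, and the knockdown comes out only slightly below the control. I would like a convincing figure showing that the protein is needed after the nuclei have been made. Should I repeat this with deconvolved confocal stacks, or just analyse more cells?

Best answer: Make Giemsa smears first. Neither better DNA images nor more cells will tell you whether two spots lie in one nucleus. These parasites separate their genomes within a closed envelope and complete the last nuclear division as they segment. Your script could return an almost normal number even if that division never happens.

Split a late sample, taken once controls have matured. Count nuclear bodies by Giemsa in one part. Stain the other with Hoechst 33342 for ten minutes at 37°C, and rename that output "Hoechst foci". Start with 100 schizonts per stain and condition in each of three independent experiments. Bin both counts identically, choosing a top bin that controls generally enter only after their last division, and check replication by flow cytometry.

Now compare knockdown with control for each stain. If only the last division fails, expect normal DNA content and up to about two foci per Giemsa nucleus. Segmented controls should give roughly one, or your scoring needs attention.

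This interpretation has had little validation, and crowded nuclei can merge on smears. Spend your confocal time on an envelope marker.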